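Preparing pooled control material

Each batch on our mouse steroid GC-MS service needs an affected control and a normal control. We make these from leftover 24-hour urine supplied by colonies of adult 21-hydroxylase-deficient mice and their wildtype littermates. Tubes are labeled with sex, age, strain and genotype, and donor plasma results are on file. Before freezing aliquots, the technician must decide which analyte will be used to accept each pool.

1. Use tetrahydroprogesterone with three further hydroxyls, tentatively placed at 6, 11 and 16. Deficient mice of both sexes excrete it in excess because they accumulate progesterone and hydroxylate it extensively. Targets inferred from human metabolism overlook it.

2. Keep the sexes separate. Tetrahydrocorticosterone is a secondary check for female pools only, because even normal male urine lacks detectable amounts.

3. Compare individual mutants and wildtypes by full scan before pooling, including peaks without library matches. Support for the marker is limited to one line at one age.

4. Locate the mutant-enriched candidate, C21H34O5. Its calculated methyloxime-trimethylsilyl mass is 683, with fragments expected at m/z 652 and 562. Verify its overall spectrum and retention index, since tetrahydrocortisol is an isomer.

5. Assign quantifier and qualifier ions from that spectrum. Mark the identity as tentative and pool values as semiquantitative until an authentic standard confirms them.

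6. Establish local limits for each sex. Check them against independent genotyped donors and their plasma progesterone, because there are no validated cutoffs to borrow.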